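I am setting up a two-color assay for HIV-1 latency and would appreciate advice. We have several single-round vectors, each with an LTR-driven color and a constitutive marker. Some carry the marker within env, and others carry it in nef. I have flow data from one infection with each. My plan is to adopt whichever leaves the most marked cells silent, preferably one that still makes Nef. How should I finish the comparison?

Choosing the quietest vector could select the most defective one. A cassette inside env falls between the tat/rev coding exons and can reduce Tat and Rev enough to manufacture latency.

Begin with the maps. Favor vectors whose cassette comes after both second exons and whose env is disabled separately, even though they lack Nef. If your question requires Nef, validate that vector against its parent before trusting it.

Published experience is inconsistent, so measure the effect in your own backbones. Transfect each beside its parent, quantify spliced tat/rev over gag by RT-qPCR, and then assay tat and rev individually. Downstream insertions can also disturb their balance.

Next, replace the single infections with dose series, because the silent share declines as inoculum increases. For each dose, calculate double positives divided by all marker-positive cells. Graph this against the percentage infected, and use Deming regression to compare vectors across their shared range.

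Finally, supply Tat in trans to any suspiciously quiet vector. If Tat is limiting, activity should rise and depend less on dose.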